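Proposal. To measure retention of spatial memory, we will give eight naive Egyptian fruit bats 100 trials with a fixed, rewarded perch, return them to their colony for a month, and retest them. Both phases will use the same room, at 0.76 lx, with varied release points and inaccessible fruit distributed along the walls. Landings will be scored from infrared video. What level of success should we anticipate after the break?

Review. Readers will ask whether the bats could simply sniff out the reward at retest, but the distributed fruit takes care of that.

More consequential is the assumption that a setting suitable for recalling something is also suitable for learning it. Recall can succeed on fragments of the information needed to form the memory. Where only those fragments are ever offered, a fixed amount of practice may leave little to retain.

The memory in question is the perch's position, and near darkness limits the visual overview from which these bats probably acquire it. I would anticipate poor success after the break, because few or none are likely to be proficient before it. The authors could end up describing rapid forgetting of a location that was never learned.

On the small body of evidence available, naive Egyptian fruit bats may fail to learn a perch's location at 0.76 lx, but achieve about 80% success there once lit training has made it familiar. Please replace the fixed 100 trials with training at about 28 lx until each bat reaches 80% on two consecutive days. Follow this with retraining at 0.76 lx to the same criterion, keeping the layout unchanged. Count landings after repeated approaches as successes and log direct ones separately, since trained bats circle more in dim light. How much survives a month remains an open question. To answer it, mark the perch position exactly and start each bat's month away only after it passes the dim stage.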